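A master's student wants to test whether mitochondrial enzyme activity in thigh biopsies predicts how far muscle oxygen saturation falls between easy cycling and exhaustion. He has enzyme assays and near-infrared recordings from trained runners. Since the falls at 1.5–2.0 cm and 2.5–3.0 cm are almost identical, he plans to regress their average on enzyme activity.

Question 1. What must he do first?
He must measure probe-site fat thickness and fit fall = a + b × thickness for each pair. A negative slope suggests attenuation, so thickness then belongs in his enzyme model, with sex and fitness considered.

Question 2. Why are matching falls insufficient?
Distance slopes cancel thin pigment layers, but millimetres of fat can blunt both pairs similarly, even in runners.

Question 3. What else could reveal layering?
Total hemoglobin (HbO + HbR) may be higher in the longer pair, because muscle contains more than fat.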